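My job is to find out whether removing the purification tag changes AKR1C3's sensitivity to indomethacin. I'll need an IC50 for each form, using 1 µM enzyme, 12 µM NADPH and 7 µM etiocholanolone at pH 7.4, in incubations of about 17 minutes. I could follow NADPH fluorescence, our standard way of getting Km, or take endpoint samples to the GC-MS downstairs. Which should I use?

With the first option, I'd be judging a compound by the brightness of another molecule in the same mixture. Anything that changes how well a reporter shines gets booked as a change in the process. I remember that curcumin, for reasons unknown, dims the tracer DiD in shared droplets, which can pass for reduced uptake by cells.

For me the pair is indomethacin and NADPH, and the dimming comes on top of very slow turnover. Enzyme-free blanks can drop faster than inhibited reactions, and subtraction errs in both directions. I could invent a tag effect or bury a real one.

I'm tempted to calibrate NADPH at each dose, but a rescaled negative rate is still negative. Fluorescence can be fine for Km and useless for this IC50, so I'll go downstairs. I'll check linearity for both forms, then stop triplicates at about 1000 seconds with 200 µL cold acetonitrile. After adding methyltestosterone as internal standard, I'll extract, derivatise and quantify the diol by GC-MS, normalising each form to its own solvent-matched control.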